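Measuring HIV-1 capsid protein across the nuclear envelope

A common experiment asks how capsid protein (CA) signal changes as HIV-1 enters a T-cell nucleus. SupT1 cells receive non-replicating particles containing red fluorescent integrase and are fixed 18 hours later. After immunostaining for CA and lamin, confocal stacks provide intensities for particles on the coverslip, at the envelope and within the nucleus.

Routine staining understates nuclear CA because bound CPSF6 excludes antibodies. In SupT1 and primary CD4+ T cells, efficient detection requires displacement with PF74 followed by methanol extraction. One treatment is sufficient in HeLa-derived cells, so validate them singly and together in every cell type, including macrophages.

At 16 hours, add 15 µM PF74 or DMSO and incubate for 2 hours at 37°C. Attach cells to coated glass without removing the drug. Fix with 4% formaldehyde for 15 minutes, wash, and extract with ice-cold methanol for 10 minutes. Wash in PBS, block and immunostain.

Segment the integrase channel in three dimensions and express mean CA relative to coverslip-bound virions in the DMSO control. Envelope values should be near 0.5. Nuclear values may exceed 1 because capsids cluster, and do not establish intactness.

Keep the pulse as short as efficient staining permits, since PF74 can open capsids, expose viral DNA and release complexes from speckles. Study integrity, DNA exposure and localization without it. Whether it also abolishes nuclear spots varies between laboratories, so always compare counts with the control.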